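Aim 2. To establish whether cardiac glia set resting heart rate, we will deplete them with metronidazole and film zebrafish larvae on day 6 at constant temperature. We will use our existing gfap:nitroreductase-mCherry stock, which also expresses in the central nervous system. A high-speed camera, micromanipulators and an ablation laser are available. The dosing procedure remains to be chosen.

Comment. This aim draws a conclusion about one organ from a tool that acts in several. Unless exposure is concentrated where it is wanted, for instance by using the direction of flow, the effects become inseparable. Here the brain also regulates heart rate, so soaking the larvae could make neural injury look like a function of cardiac glia.

Please specify caudal vein injection during days 3 to 5. It can deplete the heart without measurably dimming the retina, so you may not need a narrower promoter. The heart probably intercepts the drug before it spreads, and objections based on average body concentration or neural permeability overlook this difference in dose. Find the lowest effective exposure against matched vehicle, monitor the retina and examine the brain directly. Then laser-ablate the same cardiac cells, with their own controls. Both methods should raise the rate similarly.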